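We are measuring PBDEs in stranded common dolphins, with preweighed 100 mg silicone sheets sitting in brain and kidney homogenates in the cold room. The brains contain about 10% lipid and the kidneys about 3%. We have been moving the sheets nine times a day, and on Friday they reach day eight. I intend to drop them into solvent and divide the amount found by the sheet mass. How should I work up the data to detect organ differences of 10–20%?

The contrast you hope to detect is small enough for absorbed lipid to distort, so keep Friday's sheets out of the solvent until you have reweighed them. Lipid enters silicone and brings extra PBDEs along.

Your lipid percentages suggest that brain would be worse affected, but they are no guide. Uptake is specific to the tissue, and you should anticipate about 0.6 mg per sheet from kidney and half that from brain. Kidney would then appear some 7% higher even if the organs were truly equal.

Wipe the sheets, rinse them briefly in water, dry them and use a microbalance. For each one, calculate f = (final mass − m)/m, with m its starting mass. Its polymer concentration is the blank-corrected amount divided by m(1 + Kf). Use congener-specific lipid/silicone partition coefficients for K, falling back on 23.

The twofold gap is only weakly established, and some dolphins may reverse it. Brain gains can also approach the weighing noise, so check blanks and replicates. Finally, tabulate each animal's ratio before and after adjustment.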